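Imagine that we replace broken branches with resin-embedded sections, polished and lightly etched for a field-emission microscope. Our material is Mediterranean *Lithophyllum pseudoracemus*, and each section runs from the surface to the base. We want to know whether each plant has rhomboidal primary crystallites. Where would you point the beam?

Begin with the epithallus and meristem, and trust clear rhomboids there. Stopping at vague shapes, though, could cost you a real character. In air-dried fractures of this species and *L. racemus*, a single plant displays regular plates in the hypothallus but irregular ones in the perithallus and often the epithallus. Results vary from lab to lab, and polished sections may behave differently. So photograph all three tissues on your section at one magnification, hide the labels, and compare. When the surface leaves you guessing, try the hypothallus before declaring the plates absent.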